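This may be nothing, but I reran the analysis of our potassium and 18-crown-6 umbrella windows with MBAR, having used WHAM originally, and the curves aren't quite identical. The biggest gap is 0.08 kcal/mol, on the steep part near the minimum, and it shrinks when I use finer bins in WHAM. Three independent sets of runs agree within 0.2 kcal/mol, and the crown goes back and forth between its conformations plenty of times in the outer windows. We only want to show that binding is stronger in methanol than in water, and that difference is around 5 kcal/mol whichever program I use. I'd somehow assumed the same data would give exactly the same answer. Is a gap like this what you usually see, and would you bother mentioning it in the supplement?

Yes, that gap is entirely normal. WHAM groups samples into bins, which introduces a small error where the curve is steep, while MBAR is essentially WHAM with zero bin width. Seeing the gap shrink with finer bins is just what you'd expect.

At 0.08 kcal/mol, it is below your run-to-run variation and irrelevant to a 5 kcal/mol solvent effect. Use one estimator for both solvents and take your uncertainty from the three independent sets.

Mentioning it is optional, and one sentence would do: "WHAM and MBAR profiles agreed to within 0.1 kcal/mol."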